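Inducible T7 polymerase is meant to measure how well silenced yeast DNA is shielded from transcription. I read that the shielding looks strong at two hours but feeble under continuous induction, possibly because brief openings let the enzyme through over generations.

Trypsin is used to reveal activatable sodium channels in kidney tubules. The current it raises crests within minutes and then ebbs, probably through channel breakdown. With either method, being patient costs me much of the effect.

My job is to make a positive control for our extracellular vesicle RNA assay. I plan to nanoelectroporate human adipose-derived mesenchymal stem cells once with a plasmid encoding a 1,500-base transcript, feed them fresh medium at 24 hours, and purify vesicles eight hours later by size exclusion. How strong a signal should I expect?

Again I'd be starting something and returning after it has had time to fade. My pulse stands in for the inducer or trypsin, and loading for shielding or current. I expect a weak signal, which I might wrongly blame on the assay.

The reading can't give me the hours. Those are particular to these cells: mRNA peaks in vesicles and cells together, around 8 hours, and particle output peaks around 12. Cargo then dwindles despite high expression, probably with recovery from poration. I'll save medium every 4 hours from the pulse and measure both copies and particles. I'll provisionally pool 0–16 hours, and test stopping at 8–12 for a richer control.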